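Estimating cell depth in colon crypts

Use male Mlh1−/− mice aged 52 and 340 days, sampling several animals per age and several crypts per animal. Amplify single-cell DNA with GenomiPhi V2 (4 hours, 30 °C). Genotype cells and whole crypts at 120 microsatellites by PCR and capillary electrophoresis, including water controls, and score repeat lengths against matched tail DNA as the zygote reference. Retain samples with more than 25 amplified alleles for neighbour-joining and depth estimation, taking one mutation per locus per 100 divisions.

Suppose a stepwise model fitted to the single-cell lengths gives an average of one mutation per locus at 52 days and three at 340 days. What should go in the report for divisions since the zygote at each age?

Depth is the number of mutations per locus divided by the rate, here 0.01 per division. Repeats can expand and then contract, hiding changes, but the fitted stepwise model already accounts for such reversals.

Whole-genome amplification could add length errors to single cells that the tail reference lacks. However, slippage mostly produces stutter around the true allele. Even one-step miscalls at several percent of alleles would add only roughly several divisions, which is small against one to three mutations per locus.

Tail cells also mutate in an Mlh1-deficient mouse, but bulk DNA averages many lineages, so its main peaks should remain close to the zygotic lengths. A large bias would require shared shifts at many loci.

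As a check, the estimates imply 200 additional divisions over 288 days, or about one every 1.4 days, which is reasonable for mouse colonic stem cells. The faster accumulation before 52 days fits embryonic and juvenile growth.

The report should give average depths of about 100 divisions since the zygote at 52 days and about 300 at 340 days, stating that both scale with the assumed mutation rate.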